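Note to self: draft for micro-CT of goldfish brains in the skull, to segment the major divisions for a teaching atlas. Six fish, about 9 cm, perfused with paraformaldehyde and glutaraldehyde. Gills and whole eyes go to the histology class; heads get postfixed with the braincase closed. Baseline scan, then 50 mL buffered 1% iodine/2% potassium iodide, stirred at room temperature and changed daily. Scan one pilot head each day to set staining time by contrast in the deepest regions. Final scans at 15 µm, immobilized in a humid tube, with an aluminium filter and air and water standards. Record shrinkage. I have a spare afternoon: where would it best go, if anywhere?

Fifty millilitres of 1% iodine holds half a gram, and the head of a 9 cm goldfish, without gills and eyes, weighs a few grams. Even uptake of several percent of tissue mass is within one bath's supply. Fat around the brain will take its share, but stirring and daily replacement make lasting depletion unlikely.

Is entry the limiting step, then? Bone slows iodine, which makes opening the braincase tempting. However, removing the eyes exposes the backs of the orbits and the optic nerve passages, while removing the gills brings solution close to the skull floor. The remaining paths are a few millimetres long. Free diffusion covers that in hours, and binding in fixed tissue stretches it to days or perhaps weeks. The daily pilot scan measures that delay in the deepest regions, so cutting a window would mainly buy speed while risking the anatomy the atlas should show.

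Will the images be good enough? A division one millimetre across spans nearly 70 voxels at 15 µm, ample for outlining the telencephalon, tectum, cerebellum and vagal lobes. A head about 2 cm wide needs roughly 1,300 voxels across, within an ordinary detector's range. Stained tissue may approach bone in brightness, but the baseline scan shows the skull separately. The filter reduces beam hardening, and the humid tube and immobilization address drying and movement.

Shrinkage is probably the largest remaining distortion. Aldehyde fixation and buffered, fairly dilute iodine should restrain it, and it is being recorded. Even a 20% volume loss is only about 7% in length, which leaves the identity and arrangement of the divisions clear for teaching.

Could one pilot misrepresent the other five? They will vary somewhat, but they are of similar size and identically prepared, and outlining large structures does not require identical intensities. A second staining series would add days of scanning for little gain.

Nothing here needs the spare afternoon. Run the protocol as drafted.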